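## A higher trap share without a larger catch

In experimental huts with window traps, eave baffles can raise the trap's share of collected wild female anophelines by about 20 percentage points with no detectable gain in catch. Ranking configurations by percentage alone can therefore credit baffles with extra captures that the counts do not support.

Fewer mosquitoes are found in the room, which is probably the main reason the share rises. Baffles may restrict entry, but this explanation isn't established. Alternatively, they may divert a larger fraction of entrants into the trap, with lower entry or sampling noise hiding the gain.

## Read the counts first

Whichever explanation holds, reporting counts exposes a shrinking denominator without extra fieldwork.

1. Tabulate the trap count (T), room count (R) and total per hut-night beside the share, T/(T+R). Separate anophelines from culicines, and split by species, since their catches can move in opposite directions.
2. Estimate baffled-to-open ratios for each count, with confidence intervals, adjusting for hut, sleeper and date. The trap ratio addresses whether the trap catches more.
3. Compare the trap and room ratios to see which count moves the share. For example, if T and R start equal, halving R lifts the share from half to two-thirds with no extra capture.
4. When expressing catch as a percentage of control-hut counts, report those counts too, because modifying the controls can change that denominator.

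## Where the pattern applies

The pattern is known from double 3D-Screen window traps at one Tanzanian site, and does not always recur even with the same trap version. Culicine and Anopheles funestus catches may sometimes rise with baffles. The pattern isn't established for other baffle designs, treated nets or real houses.

A percentage remains appropriate for describing where collected mosquitoes are found within one configuration. The fraction trapped from a known number of marked mosquitoes released indoors is also valid, but only for comparing capture after entry.

## Check your own huts and decide

Results differ between labs, so check your own counts from concurrent baffled and open-eave huts, rotating treatments and sleepers. This can show whether catch improves, but explaining why requires measuring entry and exit.

If the trap ratio's interval lies above one, report more capture. If it lies below one, report less. Otherwise, report no demonstrated gain, and call the comparison unresolved if the interval still includes a worthwhile gain. Choose baffles for extra capture only when the trap counts support it.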